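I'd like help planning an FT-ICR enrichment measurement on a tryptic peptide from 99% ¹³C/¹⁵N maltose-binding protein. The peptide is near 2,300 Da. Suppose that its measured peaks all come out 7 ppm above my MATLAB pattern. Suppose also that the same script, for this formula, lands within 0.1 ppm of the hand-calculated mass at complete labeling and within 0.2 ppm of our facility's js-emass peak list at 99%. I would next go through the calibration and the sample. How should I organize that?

Your next move is the right one. Software becomes a suspect when isotopicdist has been edited for nearly complete labeling and its masses are unverified, because it can then shift peptide peaks by more than 5 ppm. Your script would already match both the exact mass and an independent calculation far inside 1 ppm. It cannot account for a 7 ppm gap, about 0.016 Da here, so keep it and work through the experiment.

1. Look at known ions near the peptide's m/z, ideally in the same scan. If they also read high, recalibrate and confirm that they fall within 1 ppm.
2. Acquire the spectrum again with fewer ions in the cell. Space charge shifts cyclotron frequencies, so an offset that shrinks with ion load points to the acquisition conditions.
3. Inspect the raw peaks for shoulders or an overlapping envelope. Either can pull a centroid away from its proper position, and better separation or a longer transient can help resolve it.
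4. If the known ions are accurate and the peaks are clean, revisit the assignment. Confirm the charge state, consider modifications and adducts, and fragment the ion to establish its identity. Two calculations can agree perfectly on a formula that is not the one in your tube.
5. Once the offset is resolved, vary ¹³C and ¹⁵N together on a grid with 0.1 percentage point spacing. Accept peak matches within 1 ppm and take the pair with the smallest root-mean-square intensity error.
6. Repeat the fit on other large, strong peptides from the digest, and treat any answer at the edge of the grid as unreliable.

Don't absorb the offset by opening the matching window, because the small centroid differences are what distinguish carbon enrichment from nitrogen enrichment. Leave the script as it is and begin with the calibration.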